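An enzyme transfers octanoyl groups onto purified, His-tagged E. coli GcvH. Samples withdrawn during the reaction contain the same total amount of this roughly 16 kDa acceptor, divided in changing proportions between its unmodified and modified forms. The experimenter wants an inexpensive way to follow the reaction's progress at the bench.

Quench samples in SDS loading buffer, separate them by 12% SDS-PAGE, and take the lower GcvH band as product. Arithmetic suggests otherwise, since 126/16,000 is only about 0.8%. However, converting that into distance presumes normal SDS binding, which small acidic proteins lack. Empirically, octanoylation makes GcvH visibly faster, giving a clearer split than 12% native PAGE does. Each reacted molecule thus leaves the upper band and joins the lower, so the fraction modified is lower / (upper + lower). That step assumes equal staining, which you should test with known mixtures.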